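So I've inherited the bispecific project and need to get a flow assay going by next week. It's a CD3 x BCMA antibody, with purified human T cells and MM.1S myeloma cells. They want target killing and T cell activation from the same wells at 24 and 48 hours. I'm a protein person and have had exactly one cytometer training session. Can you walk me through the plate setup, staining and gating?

Label MM.1S with CellTrace Violet and seed 20,000 with 100,000 T cells in 200 µl complete RPMI, using one round-bottom 96-well plate per timepoint. Run eight fivefold antibody dilutions from 10 nM in triplicate. Include each cell type alone, no antibody, a control bispecific and CD3/CD28 stimulation.

Collect everything (MM.1S stick lightly), wash in PBS and stain with near-infrared viability dye for 20 minutes. Wash, stain CD4, CD8, CD69 and CD25 for 30 minutes cold, wash again and add counting beads.

Gate beads separately, then live singlets. Count violet-positive targets, and read CD69 and CD25 on violet-negative CD4 and CD8 cells. Killing is the percentage drop in targets per bead versus no-antibody co-cultures.

Book a practice run with facility staff, bringing single-stain and fluorescence-minus-one controls.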